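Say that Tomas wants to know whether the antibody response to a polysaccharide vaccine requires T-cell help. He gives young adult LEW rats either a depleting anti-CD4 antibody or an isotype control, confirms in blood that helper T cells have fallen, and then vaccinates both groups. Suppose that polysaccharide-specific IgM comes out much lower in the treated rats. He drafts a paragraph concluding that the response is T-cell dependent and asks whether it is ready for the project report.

The conclusion is not ready, because the treatment may have removed some of the cells that make the antibody. Marginal zone B cells are important responders to polysaccharides, and in unimmunized LEW rats most of them display CD4, nearly half as strongly as CD4 T cells. Their depletion by injected antibody is predicted from that staining and has yet to be shown directly. Lower IgM could therefore reflect missing help, missing B cells or both, and a blood T-cell count cannot distinguish these.

Tomas should do the following.

1. He should treat additional rats with anti-CD4 or the control antibody on the same schedule, and collect their spleens on the day they would have been vaccinated.
2. He should count each whole spleen and stain unseparated cells for CD45RA, HIS57, TCR, CD4 and CD8, gating on live singlets and using no CD4 exclusion. An isotype staining control will let him assess CD4 on the control rats' B cells.
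3. He should identify marginal zone cells as CD45RA-positive and HIS57-positive, and count follicular B cells separately. T cells should be identified by TCR. Since injected antibody can mask CD4, the TCR-positive, CD8-negative count is a useful measure of helper depletion.
4. He should multiply each subset's fraction of live cells by the spleen's live count, then divide the treated group's mean by the control mean for each B-cell subset. Total B-cell numbers could conceal a selective loss.

If both subsets are preserved while helper T cells are gone, B-cell loss does not explain the result, and his interpretation is much stronger. If marginal zone cells fall well below follicular cells relative to controls, the experiment cannot assign the effect to T cells. He should then try removing T cells through TCR, with the same counts.

For now, he should report that anti-CD4 treatment lowered the response, and schedule the spleen counts before attributing that to T-cell help.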